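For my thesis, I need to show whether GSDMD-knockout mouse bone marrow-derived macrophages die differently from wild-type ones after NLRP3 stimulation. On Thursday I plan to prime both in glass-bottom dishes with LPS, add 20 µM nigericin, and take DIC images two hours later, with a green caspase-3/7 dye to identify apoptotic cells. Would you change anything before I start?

Knockouts with active apoptotic caspases can still swell like wild-type cells under nigericin, and pyroptotic cells turn green too. Plan to judge shape with 5 mM ATP instead. Record from stimulation with propidium iodide present, treating green before red as backing for apoptosis.

Labs don't all get the same answer, so try both triggers on Thursday. Should nigericin give shrunken knockouts that turn green well before red, keep it. If green knockouts swell with nigericin but shrink with ATP, and an NLRP3 inhibitor prevents their lasting breakup, use ATP for your thesis.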